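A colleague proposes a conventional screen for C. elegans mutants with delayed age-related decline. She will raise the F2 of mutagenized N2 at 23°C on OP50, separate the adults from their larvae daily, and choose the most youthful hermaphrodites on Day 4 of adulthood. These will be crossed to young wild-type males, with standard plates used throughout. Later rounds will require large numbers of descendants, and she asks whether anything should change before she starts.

She should pilot a transient FUdR treatment ahead of the cross. The worms would receive 25 µM beginning 48 hours after egg preparation and be washed onto seeded, drug-free plates at 72 hours. Selection and mating with Day 1 males would stay on Day 4, six days from egg preparation.

Her plan rightly provides males for hermaphrodites that are exhausting their sperm. Keeping a hatching blocker out of a breeding experiment also looks sensible, but here it costs offspring: the pulse and mating together yield more than mating does alone.

Can she count on this to supply her screen? Not without checking. The increase is real in her background and culture conditions, but it may not be large enough for her needs, and its consequences for offspring health are uncertain. She should cross treated and untreated hermaphrodites one per plate, after equal handling and ample feeding, then count and examine the viable young.

If her original plan yields enough or does as well, she should keep it. If it leaves her short and the pulse is clearly better, she should add the pulse.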